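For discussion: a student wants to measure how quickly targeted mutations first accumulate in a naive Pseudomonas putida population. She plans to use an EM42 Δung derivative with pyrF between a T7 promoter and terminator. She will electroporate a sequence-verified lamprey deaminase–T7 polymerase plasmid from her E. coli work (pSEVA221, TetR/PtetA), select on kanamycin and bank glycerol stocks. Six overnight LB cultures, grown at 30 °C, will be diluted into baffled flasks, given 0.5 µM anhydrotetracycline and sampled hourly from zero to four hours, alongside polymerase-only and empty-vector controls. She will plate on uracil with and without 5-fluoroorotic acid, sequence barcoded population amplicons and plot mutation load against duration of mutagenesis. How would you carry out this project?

The genetic arrangement suits targeted mutagenesis. Deleting ung preserves the uracils produced by deamination, the terminator limits spread beyond pyrF, and pSEVA221 replicates in Pseudomonas. Spontaneous resistance and effects of T7 transcription are covered by the two controls. Resistance to 5-fluoroorotic acid may lag behind mutation while chromosomes segregate and existing enzyme is diluted, but amplicon sequencing does not depend on that delay.

The more serious question is when mutagenesis begins. The plot assumes that it starts with anhydrotetracycline, yet the TetR/PtetA module comes from E. coli work, and tight repression cannot be assumed in P. putida, where repressor production and promoter strength may differ and reported results vary between labs, from good Tet control to almost none. Sequence verification says nothing about this. Even a little deaminase–polymerase fusion can repeatedly transcribe the target, and without Ung the resulting lesions readily become permanent.

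Colony formation, growth for banking and overnight culture provide roughly thirty or more generations for such leakage, compared with only a few during induction. All six cultures could inherit mutations from the same stock, and pyrF mutants can persist on the pyrimidines in LB. The zero-hour sample would reveal this burden, but subtracting it would not restore a naive population or recover the earliest events. Neither control tests repression of the active mutator, since both lack the deaminase. The curve could therefore describe further mutation in a population already exposed for days.

Premature mutagenesis is a substantial risk, although its size in this strain is uncertain, and it justifies two precautions. First, before banking or running the time course, compare uninduced fusion transformants with the empty-vector control through the full growth history, using both plating and sequencing. Second, if they exceed that background, move the fusion under tighter control, such as a regulator combined with a translational riboswitch, and begin with fresh transformants that pass the same test. Only then can time after induction reasonably be read as duration of mutagenesis.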